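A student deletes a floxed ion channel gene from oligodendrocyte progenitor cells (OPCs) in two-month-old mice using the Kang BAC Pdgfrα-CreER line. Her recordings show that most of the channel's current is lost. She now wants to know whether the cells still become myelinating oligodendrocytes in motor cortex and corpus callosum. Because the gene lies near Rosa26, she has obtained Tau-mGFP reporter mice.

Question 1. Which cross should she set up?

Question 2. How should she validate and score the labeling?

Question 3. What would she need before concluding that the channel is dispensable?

Answer 1. The usual choice is to keep the efficient driver and change only the reporter, but specificity belongs to the pair. Kang is OPC-specific with Rosa26-YFP, yet with Tau-mGFP it can spread GFP across the CNS and hide individual cells, both a week and a month after induction. Even a single tamoxifen dose is unlikely to avoid this. She should cross Tau-mGFP to the separate, less efficient Rivers Pdgfrα-CreERT2 line, checking provenance because the names are so similar.

Answer 2. The evidence for this problem is limited and its cause is unknown, so she should pilot her cross at days 7 and 30, including vehicle-treated and Cre-negative mice. Staining for GFP and PDGFRα must reveal individually resolvable lineage cells before she breeds cohorts.

Some OPCs will be labeled along with their progeny. GFP-positive cells with PDGFRα are OPCs, those with neither PDGFRα nor internodes are premyelinating, and those with internodes are myelinating. She should check that the labeled fraction of OPCs matches between genotypes before comparing fates.

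Answer 3. Rivers recombines only about half of OPCs, which can dilute a phenotype, and GFP does not prove deletion. She can estimate the deleted fraction by dividing the mean loss of current with Rivers by the mean loss with Kang, then multiplying by Kang's deleted fraction.

She must also confirm the result in Kang mice without Tau-mGFP. She should give 0.2 mg/mL EdU in drinking water from day 7 for about 24 days, verify that nearly all OPCs are labeled, and compare the density of EdU-positive, CC1-positive new oligodendrocytes between knockouts and controls. OPC density and survival should be measured with this driver too.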